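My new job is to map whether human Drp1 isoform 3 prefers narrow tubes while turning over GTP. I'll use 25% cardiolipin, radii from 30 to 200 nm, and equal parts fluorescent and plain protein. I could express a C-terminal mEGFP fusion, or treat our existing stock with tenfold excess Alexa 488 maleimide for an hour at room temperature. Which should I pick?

Either way, I'll be measuring half the molecules and drawing conclusions about all of them. If the label cripples that half, the other half can keep the sample looking normal.

So tubes might be severed by plain Drp1 while my map showed where a defective protein sticks. I would miss working scaffolds, and might publish the probe's curvature preference as Drp1's.

The smaller label sounds gentler, but that Alexa treatment can leave essentially no lipid-stimulated hydrolysis. The fusion is the better start, as it can retain binding and stimulation and work at 1:1. It may still be poorly soluble or lose over half its activity, and labs disagree even about which end to tag, so I need my own evidence.

Before mixing anything, I'll measure the fusion's GTPase rate with and without 25% cardiolipin liposomes, in parallel with wild type, and abandon it if the ratio is near one. I'll also incubate it alone with tubes for ten minutes and check that it survives washing. If so, I'll map with 0.5 µM of each protein.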